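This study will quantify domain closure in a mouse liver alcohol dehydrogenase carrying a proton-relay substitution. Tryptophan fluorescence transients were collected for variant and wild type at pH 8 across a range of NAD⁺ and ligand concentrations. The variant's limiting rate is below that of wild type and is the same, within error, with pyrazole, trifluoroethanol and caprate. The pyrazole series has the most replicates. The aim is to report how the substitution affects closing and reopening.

Dismissing the lower rate as a proton-transfer artifact would discard a usable measurement. That artifact arises when a damaged relay slows a first-order step after ligand binding, which saturation cannot overcome. It shows itself as a limiting rate that depends on the ligand's chemistry. Here an adduct-forming ligand, an ionizing alcohol and a preformed anion share one rate, as expected for a step preceding all three. The standard pyrazole analysis will therefore proceed without further experiments.

Each transient will be fitted to an exponential. With A as NAD⁺ and L as pyrazole, the rates will be fitted to k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]), leaving out the K_ia term if the data do not constrain it. We will report k_lim and k_lim/K_A relative to wild type.

Closing and reopening constants will come from a global numerical fit of the progress curves, using species-specific fluorescence factors. Implied dissociation constants will be checked against steady-state values. The report will state the model's assumption that ligands bind after closure.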